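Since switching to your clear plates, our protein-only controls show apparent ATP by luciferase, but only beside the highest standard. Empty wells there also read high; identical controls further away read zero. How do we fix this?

Switch to solid white, opaque plates for the luciferase read. This pattern is almost certainly optical crosstalk: clear plastic lets light from the highest standard reach neighboring wells, which explains why even empty ones read high. Your distant controls reading zero indicate that the protein isn't contributing detectable ATP.

To confirm on an existing plate, read it, remove the top standard's contents, rinse that well and read again. The neighbors should drop straight toward background. If a control stays high, ATP may also have splashed into it, so remake it with fresh tips and gentler shaking.

On the new plate, leave an empty column between standards and samples, and put blanks and protein-only controls far from the brightest wells. Check that the reader has the right plate definition and read height, and use its luminescence aperture if it has one. Solid black plates reduce crosstalk further if you have signal to spare. If you need to see into the wells, use white-walled, clear-bottom plates and apply opaque backing before reading from the top.

If you must use the clear plates for now, drop the highest standard if your samples don't need it, or separate it by several wells and check the spacing with empty wells. Rerun any low samples that sat beside it, because a single blank subtraction won't correct an error that depends on position.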